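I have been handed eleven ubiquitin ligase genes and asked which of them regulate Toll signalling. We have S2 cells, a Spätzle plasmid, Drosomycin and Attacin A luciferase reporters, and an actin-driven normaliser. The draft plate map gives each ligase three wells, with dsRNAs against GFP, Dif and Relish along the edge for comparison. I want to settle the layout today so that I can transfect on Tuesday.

In S2 cells, the Drosomycin reporter needs both Dorsal and Relish to respond to Spätzle, even though the upstream Imd components tested are dispensable. So my Relish wells will probably go dim and cannot be the negative control. Dif is a poor blocking control too, since silencing it leaves most induction.

I need to distinguish the pathways higher up. MyD88 will be the knockdown that should block, and Kenny the one that should not.

Results from other labs are mixed, so I'll check our stock first with MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny dsRNAs, plus induced and uninduced GFP wells. I'll transfect dsRNAs and plasmids together and read about 48 hours later. Taking R as reporter over normaliser, percent activity is 100 × R(knockdown) / R(induced GFP), and the uninduced wells give my floor.

What if the Kenny dsRNA is simply inactive? I'll require it to suppress Attacin A after four hours with heat-killed E. coli. Then I can run the ligases against controls I trust.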